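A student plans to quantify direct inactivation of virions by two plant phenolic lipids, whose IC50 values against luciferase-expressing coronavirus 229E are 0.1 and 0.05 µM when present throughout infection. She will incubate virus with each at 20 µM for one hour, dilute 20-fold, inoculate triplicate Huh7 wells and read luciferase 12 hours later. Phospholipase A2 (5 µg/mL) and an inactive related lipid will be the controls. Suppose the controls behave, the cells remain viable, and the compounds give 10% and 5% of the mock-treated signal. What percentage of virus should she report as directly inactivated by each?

Following a virion through this, I see it spend an hour in 20 µM compound, where its envelope may or may not be damaged. After the 20-fold dilution, it reaches the cells still accompanied by 1 µM compound. The cells then experience 10 or 20 times the IC50 during entry and, unless washed, throughout replication. Even washing might leave these lipids in their membranes.

Is that enough to matter? Assuming a simple inhibition curve with a slope of one, I estimate the remaining signal as 1/11 and 1/21, or roughly 9% and 5%. That matches the observed 10% and 5% without any inactivation during the preincubation. The compounds might still act on virions, but these numbers can't distinguish that from action on the cells. Phospholipase A2, the inactive lipid and the viability check don't test this carryover.

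I wouldn't report 90% and 95%, or any percentage directly inactivated. She should compare against mock-incubated virus given 1 µM compound only at inoculation, which I expect will give about the same signal. To measure inactivation, she should remove free compound, with a matched recovery control, or dilute high-titre virus roughly 10,000-fold, leaving 0.002 µM, and then measure the remaining infectivity.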